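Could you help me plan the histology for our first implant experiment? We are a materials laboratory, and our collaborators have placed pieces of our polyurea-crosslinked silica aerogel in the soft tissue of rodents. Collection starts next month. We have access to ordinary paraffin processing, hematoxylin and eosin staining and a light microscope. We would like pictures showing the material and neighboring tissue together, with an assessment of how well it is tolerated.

Your equipment will do, provided you ask for the sections to go on egg albumin-coated glass. Your material comes through paraffin processing and can be sliced, but it readily falls off poly-L-lysine, silane and Superfrost slides soon after staining starts. You would see a cavity, perhaps with a few fragments, that could pass for a cyst or a resorbed implant. Attached cells can be carried away too, flattering the material. Albumin is the best-supported way to retain it on glass through staining and coverslipping, though its reliability is not well established.

Work in this order:

1. At collection, note whether each piece is there, how large it is and what state it is in. You can then trace later losses to preparation.
2. Put the albumin request in writing. If you are offered polymethylmethacrylate embedding and plastic slides, be aware that they hold the implant but give poorer images because of the plastic's refractive index.
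3. Ask for several 5 µm sections per block, as such a hard material may not cut uniformly at first.
4. Rehearse with one specimen section and one of aerogel that was never implanted. Look before the wax is removed and again under the coverslip. If material is missing from the outset, review cutting and transfer. If it goes missing along the way, resolve adhesion before staining more.
5. If you get cavities, return to the block for fresh sections on albumin. Failing that, evaluate the neighboring tissue and label the implant site and any damaged border as not assessable. A cavity by itself does not demonstrate breakdown.
6. Tell your pathologist which coating you used, and supply the unimplanted section as a reference for stain uptake, knife marks, darker regions and uneven focus.

When writing up, avoid inferring growth into the pores from tissue touching the surface. Your microscope cannot resolve pores that small.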